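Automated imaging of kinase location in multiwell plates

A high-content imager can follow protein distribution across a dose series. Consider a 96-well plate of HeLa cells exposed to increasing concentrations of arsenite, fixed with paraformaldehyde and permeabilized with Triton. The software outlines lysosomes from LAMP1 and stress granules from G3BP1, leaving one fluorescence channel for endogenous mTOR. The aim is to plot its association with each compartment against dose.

Allocate two sets of wells to every dose. Stain one with Cell Signaling 7C10 for lysosomal mTOR and the other with Santa Cruz sc-1549-R for granule mTOR, keeping them separate because both are rabbit antibodies. Each reveals a different pool, so using either across the whole plate can give one falsely flat curve, however many cells are imaged. Plot each compartment's intensity relative to neighboring cytoplasm, without comparing brightness between antibodies. This selectivity has only qualitative support, so include mTOR knockdown wells for both stains.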